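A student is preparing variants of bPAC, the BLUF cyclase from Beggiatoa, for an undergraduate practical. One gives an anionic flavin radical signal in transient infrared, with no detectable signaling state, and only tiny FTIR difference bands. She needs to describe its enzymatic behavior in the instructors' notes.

Assay the variant under continuous light before describing it.

Why might both spectra overlook function? Rare activation escapes detection after one flash but accumulates under a lamp. Separately, subtraction removes FTIR signals from protein already active in darkness.

Which quick observation helps? A small red shift in visible flavin absorption during prolonged illumination suggests activity, although evidence for this clue is limited.

What settles the matter? She should measure lit and dark rates at several ATP concentrations alongside wild type, then compare kcat, KM and kcat/KM. Efficiency could prove almost normal.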